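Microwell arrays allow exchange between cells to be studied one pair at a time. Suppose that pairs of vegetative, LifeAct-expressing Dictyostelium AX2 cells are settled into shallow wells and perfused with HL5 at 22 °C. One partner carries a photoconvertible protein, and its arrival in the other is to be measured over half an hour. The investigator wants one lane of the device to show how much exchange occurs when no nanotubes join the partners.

The inhibitor for that lane must be chosen by its effect on the tubes themselves. Although nanotubes contain F-actin, 10 µM latrunculin B reversibly increases their frequency more than tenfold in these amoebae. A lane perfused with it cannot be assumed to hold unconnected pairs. The appropriate agent is 50 µM cytochalasin D, under which tubes are undetectable.

Validation takes four lanes with equal DMSO, carrying vehicle, each drug at the dose above, and a mixture of the two. Tubes are counted by brightfield, which does not rely on actin labeling, and without fixation, which damages them. The mixture is the decisive lane, because untreated cells make too few tubes for their absence to be informative. Fresh medium is then perfused to see whether shape and motility return, since the safety of this cytochalasin dose is unsettled. The drug can also disturb engulfment and movement, so reduced exchange is not proof of a tube route.

Adopt cytochalasin D when latrunculin B leaves tubes standing, both cytochalasin lanes are clear, and the cells recover. Failing that, revise the dose or inhibitor.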